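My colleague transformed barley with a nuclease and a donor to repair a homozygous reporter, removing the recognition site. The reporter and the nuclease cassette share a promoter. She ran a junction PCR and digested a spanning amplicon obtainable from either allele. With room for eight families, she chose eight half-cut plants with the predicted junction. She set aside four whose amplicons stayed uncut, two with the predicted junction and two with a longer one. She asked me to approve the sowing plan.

The four plants she set aside should get the first places, including both with long junctions. Provided the starting-line control cuts completely, their resistance probably marks strong, early nuclease activity, which can replace one allele and mutate the other. A long junction may be donor inserted into donor, but it may also be true targeting finished by end joining on that side.

Her favourites look like perfect heterozygotes. However, the shared promoter lets donor DNA recombine into the expected junction and integrate anywhere, while partial digestion can reflect changes that never reach the germline. Those plants should fill only the four remaining places.

She should self each candidate and genotype about twelve offspring, or more if she suspects chimerism. She wants seedlings that lack the original allele, retain the junction and give only donor-derived spanning product. Both ends then need DNA blotting and long-range PCR.

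This order rests on little evidence, and end joining alone can destroy both sites. Her progeny tests will show whether it holds at this locus.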